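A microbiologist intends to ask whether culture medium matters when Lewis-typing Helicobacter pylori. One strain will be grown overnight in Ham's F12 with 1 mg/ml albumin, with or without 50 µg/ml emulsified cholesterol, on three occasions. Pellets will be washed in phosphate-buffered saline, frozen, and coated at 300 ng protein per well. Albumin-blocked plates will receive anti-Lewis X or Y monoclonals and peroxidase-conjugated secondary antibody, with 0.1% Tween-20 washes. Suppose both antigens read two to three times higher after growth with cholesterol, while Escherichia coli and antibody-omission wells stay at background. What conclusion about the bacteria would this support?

The result would support the conclusion that this strain displays more antibody-detectable Lewis X and Lewis Y per unit of protein when grown with cholesterol. Culture medium therefore matters for Lewis typing.

The comparison uses the same strain, base medium and protein loading, and a two- to threefold difference across three occasions is well beyond ordinary well-to-well scatter. The antibody-omission wells show that the signal depends on the monoclonals, while Escherichia coli shows that they do not simply stick to any bacterium.

Could leftover cholesterol raise the signal by itself? It would have to survive the pellet washes, remain through repeated Tween-20 washes, and then double or triple the binding of two different antibodies. Cholesterol bears no resemblance to the fucosylated sugars they recognise, and those sugars lie on hydrophilic O-chains that project away from the membrane lipid. A residual greasy film would, if anything, be expected to obscure them. Carry-over is therefore an unlikely explanation for an increase of this size. Cholesterol that the cells take up and build into their envelope during growth is part of the biological effect being tested.

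The assay does not say whether the cells make more O-chains, fucosylate them more fully or present them better. For typing, the practical lesson is the same in each case: strains should be compared in one medium with a stated cholesterol content.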